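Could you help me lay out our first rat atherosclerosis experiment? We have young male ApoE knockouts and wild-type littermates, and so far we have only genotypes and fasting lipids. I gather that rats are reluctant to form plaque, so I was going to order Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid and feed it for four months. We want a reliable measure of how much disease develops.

Change the diet order before anything else. That formula can kill all your knockouts within two weeks, apparently because lipid they cannot clear leads to pulmonary edema. Death is sudden, so weights and liver tests are unreliable warnings. Your wild-type rats could eat it for months, and their health would tell you nothing about safety.

Start by asking whether chow will do. Knockouts already have high cholesterol on it and develop mild aortic root lesions by six months of age, although the opened aorta usually looks clear.

If you need more disease, consider a Paigen formula with 15% fat or a Western diet without cholate. Treat both as unproven in your line, and do not trust a gradual changeover to protect the animals.

Give the candidate to a few knockouts for at least four weeks while the others stay on chow. From day one, check breathing and activity at least twice daily. Measure lipids beforehand, around day five and weekly. Stop the diet if they keep rising steeply, and euthanize any rat laboring to breathe. Keep watching during the main study, since later deaths remain possible.

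Necropsy casualties promptly, including lungs, right ventricle, aorta and kidneys. Use Oil Red O on frozen sections, as paraffin processing removes fat. Reject the diet if you find edema or emboli.

In the main experiment, retain chow groups of both genotypes and make the root your primary endpoint. Cut ten sections about 180 µm apart through the valve, calculate 100 × stained plaque area / root area for each, and average them per rat. Comparison with chow-fed knockouts shows whether the diet added disease.

The warning rests on male Sprague Dawley rats from one laboratory, with causes inferred at necropsy, and other groups' results are mixed. Fat is the suspected ingredient, but no safe level is known. Use your pilot to check how your animals respond.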